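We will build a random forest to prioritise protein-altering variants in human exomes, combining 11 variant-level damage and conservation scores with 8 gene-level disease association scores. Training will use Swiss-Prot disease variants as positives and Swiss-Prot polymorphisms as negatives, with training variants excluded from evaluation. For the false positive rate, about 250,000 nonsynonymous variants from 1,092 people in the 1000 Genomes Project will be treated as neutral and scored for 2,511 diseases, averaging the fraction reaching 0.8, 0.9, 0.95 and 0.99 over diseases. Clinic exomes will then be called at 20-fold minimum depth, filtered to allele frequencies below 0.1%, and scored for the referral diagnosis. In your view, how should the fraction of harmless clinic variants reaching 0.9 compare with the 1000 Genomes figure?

Let's compare the two sets of harmless variants. Our benchmark spans all frequencies, while the clinic keeps only those below 0.1%. Common variants have survived selection and tend to be mild changes at poorly conserved sites. Very rare ones are mostly young and more often look damaging, even when they cause no disease. Our forest learns to separate disease variants from known polymorphisms using those same damage and conservation scores, so the frequency filter removes its easiest negatives.

How large is that effect? We count each of the 250,000 variants once, and many are already rare. Among 2,184 chromosomes, below 0.1% means one or two copies, which plausibly describes roughly half the list. If the remainder reach 0.9 a third as often, the pooled rate is two thirds of the rare rate, making the rare rate 1.5 times the benchmark. Even if the remainder never reached 0.9, the factor would be only about two, although clinic variants rarer than this panel can resolve could add a little. Gene-level scores restrict which genes score highly, but within those genes the damaging-looking variants still cross the threshold more often.

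We should therefore expect a higher fraction of harmless clinic variants to reach 0.9, roughly 1.2 to 2 times the 1000 Genomes figure for a comparable mix of diseases. To get a figure we can quote clinically, we should recalculate it for the referral diagnosis using only benchmark variants that pass the same frequency filter.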